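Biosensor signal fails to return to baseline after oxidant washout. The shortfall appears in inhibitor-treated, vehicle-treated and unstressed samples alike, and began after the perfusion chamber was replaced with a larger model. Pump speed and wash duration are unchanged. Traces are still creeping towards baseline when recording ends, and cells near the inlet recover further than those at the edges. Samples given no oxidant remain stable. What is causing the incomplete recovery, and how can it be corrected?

The most likely cause is slow solution exchange in the larger chamber. At the same flow, each wash replaces fewer chamber volumes, and oxidant lingers at the poorly swept edges. This explains the timing, the continuing recovery and the advantage near the inlet.

Confirm it by filling the chamber with fluorescein, running the usual wash and recording clearance at the inlet, centre and edges. A well-mixed chamber needs about five volumes for 99% exchange, so 2 mL at 1 mL/min takes roughly ten minutes, plus the tubing delay.

If clearance is slow everywhere, reduce the working volume with an insert or a lower fluid level. Alternatively, increase flow in proportion to the volume, checking that focus, temperature and attachment hold. If only the edges lag, place the inlet and outlet opposite each other and image along the central flow path. A longer wash restores the endpoint, but recovery rates remain distorted unless exchange is several times faster than the cellular response. Refitting the old chamber is the simplest fallback.

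Should the dye clear promptly while the signal stays high, shorten the oxidant pulse and add 1 to 5 mM DTT at the end to check reversibility, if the sensor is thiol-based. Avoid pooling recovery times across the two chambers or renormalising away the shortfall, because slow washout can mask an inhibitor effect.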